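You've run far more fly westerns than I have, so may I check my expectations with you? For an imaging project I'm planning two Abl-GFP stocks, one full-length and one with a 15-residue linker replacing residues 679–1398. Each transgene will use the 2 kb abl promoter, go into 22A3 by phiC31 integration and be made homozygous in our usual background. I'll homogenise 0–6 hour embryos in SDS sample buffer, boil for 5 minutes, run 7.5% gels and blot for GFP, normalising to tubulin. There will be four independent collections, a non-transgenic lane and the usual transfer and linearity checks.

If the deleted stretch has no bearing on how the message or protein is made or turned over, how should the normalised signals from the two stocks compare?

If this blot misled you despite clean controls, I would first look for something that treats the two proteins differently while leaving tubulin alone. Your deletion removes a net 705 residues, taking the fusion from roughly 200 kDa to roughly 125 kDa, so poorer transfer of the larger protein could make the deletion seem more abundant. Tubulin would not reveal that, but your transfer checks address it, and both sizes are manageable from a 7.5% gel. A twofold error would require losing half of one protein, which should show as retention or blow-through in that size range.

A less visible possibility is that the longer protein gets clipped during homogenisation, before any of those checks apply. Going straight into SDS and boiling leaves little time for this, and substantial cleavage would usually produce smaller GFP-positive bands. I would expect the loss to be minor.

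Otherwise, the stocks share their promoter, landing site, copy number and background. Because they are homozygous, the mothers supplying most of the protein in these early embryos are matched too. Each molecule carries one GFP, so the signal follows the number of molecules regardless of their mass.

Under your assumption, the normalised signals should be about equal, giving a deletion-to-full-length ratio near 1 within ordinary western scatter, with the deletion band running faster. A reproducible difference of around twofold or more would be good evidence that the stretch does affect production or turnover.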